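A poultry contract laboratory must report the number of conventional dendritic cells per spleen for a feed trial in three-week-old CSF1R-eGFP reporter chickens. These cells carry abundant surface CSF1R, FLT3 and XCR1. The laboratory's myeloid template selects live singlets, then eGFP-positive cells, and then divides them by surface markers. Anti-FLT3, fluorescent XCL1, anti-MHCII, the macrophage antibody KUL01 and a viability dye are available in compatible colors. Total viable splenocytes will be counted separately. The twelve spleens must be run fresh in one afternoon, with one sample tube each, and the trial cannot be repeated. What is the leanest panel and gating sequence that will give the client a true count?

The number I report will be a fraction multiplied by total viable splenocytes, so any dendritic cell lost at an early gate is lost from the answer. Control and treated birds would all pass through the same eGFP gate. If it drops some of these cells, all twelve results could agree nicely and still be low.

Does abundant surface CSF1R guarantee green fluorescence? The receptor comes from the native gene, whereas eGFP comes from a transgene with selected regulatory elements at another location. They needn't agree in every lineage or maturation state, and nothing here establishes that they do in these cells. Feed could even shift the proportion expressing the reporter. I don't know that any are negative, but the gate buys me nothing if surface markers identify the cells directly.

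FLT3 alone could admit progenitors, but pairing it with XCL1 binding to XCR1 should give a distinct population. Macrophages and B cells should not be bright for both, so KUL01 adds little. MHCII is widely shared, and demanding high expression could exclude less mature dendritic cells. XCL1 can drive receptor internalization, which ordinary cold staining limits. The viability dye stays, because dead cells bind reagents indiscriminately and would look double positive.

That leaves the multiplication. Chicken erythrocytes and thrombocytes are nucleated, so the counter and cytometer could disagree about what constitutes a splenocyte. Counting before a density separation and staining afterward would likewise distort every total.

I'll stain with viability dye, anti-FLT3 and XCL1, gate live singlets and then FLT3-high, XCL1-positive cells, and multiply that fraction by total viable splenocytes. I'll record eGFP for compensation but never gate on it, since that risks an undetectable undercount. Both measurements will use the same suspension and cell inclusion criteria. I'm confident in this plan whether or not the reporter misses cells.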